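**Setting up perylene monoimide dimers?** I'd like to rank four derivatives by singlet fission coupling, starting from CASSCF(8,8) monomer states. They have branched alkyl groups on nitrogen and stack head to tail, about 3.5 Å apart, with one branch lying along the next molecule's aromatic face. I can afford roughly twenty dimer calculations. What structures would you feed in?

**Accepted answer:** Look at what occupies the space between the molecules before deciding where to cut. A fragment can be a spectator in its own molecule's excitation yet affect coupling to another that it touches.

Your face-lying branch is the candidate. In the related diimides, chains over a neighbour's core move couplings up or down, by up to about twofold, probably because of those contacts. Branched monoimides need their own test, but short caps might scramble your ranking.

Keep that branch through its last contacting atom, with its crystal orientation and stacking geometry intact. Treat ethyl as a floor, and expect that you may need more. Don't accept matching hydrogen and methyl results as reassurance, since both omit the branch. Spend eight runs comparing capped and complete dimers for all four compounds at one affordable level. Lengthen any cap that misses the full coupling, then rank only those compounds separated by clearly more than the remaining mismatch.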